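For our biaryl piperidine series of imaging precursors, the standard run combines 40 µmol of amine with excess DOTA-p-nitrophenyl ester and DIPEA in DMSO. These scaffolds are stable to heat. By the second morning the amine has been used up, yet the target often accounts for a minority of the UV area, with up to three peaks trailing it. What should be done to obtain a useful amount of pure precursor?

Crude mixtures from this reagent can hold target whose chelator carries one, two or three heat-labile p-nitrophenyl groups. Injecting straight away sends that material to waste.

1. Compare the trailing masses with the target, since steps of 121.02 identify the recoverable forms.
2. When they match, give the unquenched reaction 3 hours of stirring at 70 °C to turn them into target.
3. Verify on a cooled sample that they have gone. Recovery varies, so let your own trace show the benefit.
4. Purify by HPLC afterward, so that the recovered material is collected too.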